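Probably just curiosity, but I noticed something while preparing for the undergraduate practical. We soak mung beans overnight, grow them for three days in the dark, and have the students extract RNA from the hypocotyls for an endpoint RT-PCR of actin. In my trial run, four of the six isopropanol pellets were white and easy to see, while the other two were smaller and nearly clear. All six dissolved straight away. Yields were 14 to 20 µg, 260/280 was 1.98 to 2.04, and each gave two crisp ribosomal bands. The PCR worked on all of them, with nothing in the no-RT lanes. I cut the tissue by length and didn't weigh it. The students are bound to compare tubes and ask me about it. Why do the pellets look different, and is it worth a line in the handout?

Nothing is wrong, and all six preps are good. Pellets vary in appearance with how much material comes down and how it packs against the tube. Clean RNA is often glassy and nearly invisible, while a little salt or polysaccharide coming down with it makes a pellet larger and whiter. At 14 to 20 µg there is very little RNA to see, so small amounts of carryover make a noticeable difference.

Hypocotyls cut to the same length differ in thickness, and no two get ground or pipetted quite alike, which is plenty to explain what you saw. Your yields, ratios, gels and PCR show that it made no practical difference, so there is no need to start weighing tissue for an endpoint actin reaction.

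It is worth a line, mainly because students who can't see a pellet tend to assume they have failed or pipette it away. You could write: "Your RNA pellet may be white or almost clear, and its appearance is a poor guide to yield or quality. Spin the tube with its hinge facing outward, so the pellet forms near the bottom on the hinge side. Remove the liquid from the opposite side, and carry on even if you cannot see anything."

On the day, have them hold their tubes against a dark background, and warn them to go gently at the ethanol wash, when pellets most often come loose. If they are going to compare tubes anyway, ask them to predict whose yield will be highest before they measure it.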